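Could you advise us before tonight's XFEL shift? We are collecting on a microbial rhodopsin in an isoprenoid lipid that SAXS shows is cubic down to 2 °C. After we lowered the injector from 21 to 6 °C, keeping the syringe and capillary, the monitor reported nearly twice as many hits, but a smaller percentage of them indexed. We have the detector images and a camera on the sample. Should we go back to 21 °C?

Measure the stream's width at the interaction point with the X-rays firing, averaging dozens of images per temperature. Chilled cubic phase can stiffen, emerge thicker and bunch up instead of breaking off. That longer path gives more hits, including multi-crystal ones that resist indexing. Evidence for this is limited, so confirm the widening and look for superimposed lattices in rejected hits.

Then multiply hit rate by the fraction of hits indexed at each temperature. If the cold product is higher, as I expect, stay cold and try multi-lattice indexing before diluting.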